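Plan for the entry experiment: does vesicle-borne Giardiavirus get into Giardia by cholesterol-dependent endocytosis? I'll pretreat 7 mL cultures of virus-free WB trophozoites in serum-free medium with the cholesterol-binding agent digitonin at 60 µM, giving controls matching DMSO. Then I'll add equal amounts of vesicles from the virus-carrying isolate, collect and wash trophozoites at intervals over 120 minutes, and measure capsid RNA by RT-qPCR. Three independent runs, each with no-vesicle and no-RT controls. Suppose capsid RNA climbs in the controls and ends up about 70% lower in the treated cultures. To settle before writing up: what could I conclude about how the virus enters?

Digitonin is a detergent that complexes with membrane cholesterol and opens holes in the bilayer. It is routinely used to permeabilise cells at roughly 10 to 50 µg/mL, and 60 µM is about 74 µg/mL. Giardia membranes contain cholesterol taken from the medium, and without serum there is little else to soak up the detergent. I should therefore expect many trophozoites to be leaky or dead before the vesicles arrive.

That alone could produce a 70% drop. Permeabilised cells lose ATP and cytosol, stop uptake by every active route, detach and are lost during washing. Carried-over digitonin could also disrupt the vesicles. The DMSO, no-vesicle and no-RT controls detect none of this, and normalising to a host transcript would not distinguish damaged cells from cells with one pathway blocked.

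So I could conclude only that digitonin treatment reduces the capsid RNA recovered with the cells. The result would not establish cholesterol-dependent endocytosis, and even the rise in controls could include vesicles stuck to the surface.

Before running this, I will titrate digitonin against propidium iodide exclusion, motility and cell recovery over the full experiment. A better test is methyl-β-cyclodextrin at a dose that leaves cells intact, washed out before adding vesicles, with cholesterol add-back to check for rescue. A 4 °C binding control and imaging of internalised vesicles would then help separate entry from attachment.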